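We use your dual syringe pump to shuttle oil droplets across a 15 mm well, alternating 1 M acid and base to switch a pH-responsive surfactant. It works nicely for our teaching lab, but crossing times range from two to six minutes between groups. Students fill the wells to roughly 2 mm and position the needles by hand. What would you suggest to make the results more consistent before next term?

I'd standardise the depth first. At 1 M, both feeds are denser than water and probably drive currents that are very sensitive to depth. Have students pipette 350 µL, which gives 2 mm in a round 15 mm well, and start each run with fresh solution, since salt and volume accumulate.

Next, make a drilled lid that fixes the needles' spacing and height and keeps out draughts. Give everyone the same droplet volume, starting mark and pump settings, and prime both lines so bubbles don't delay delivery.

Before term, try three runs each at 300, 350 and 400 µL with the needles fixed to see how much depth matters. Add one without the pH-responsive surfactant. If droplets still cross, the feeds alone can carry them, so the handout shouldn't credit all the motion to switching. If the times still scatter, try 0.1 M feeds to weaken the currents, checking with indicator that the pH still switches.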